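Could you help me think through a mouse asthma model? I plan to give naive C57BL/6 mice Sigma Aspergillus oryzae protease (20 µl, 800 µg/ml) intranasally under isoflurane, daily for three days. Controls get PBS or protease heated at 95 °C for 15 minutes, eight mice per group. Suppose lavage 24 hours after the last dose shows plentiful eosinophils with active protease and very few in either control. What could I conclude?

Short protease challenges of this kind, familiar from papain, rely on an enzyme that stays active in the airway, is destroyed by heating and accounts for the preparation's effect. Your material should meet the first two conditions. Aspergillus proteases work without a reducing activator, and 15 minutes at 95 °C should inactivate them, which a quick casein assay would confirm. Purity is the less secure assumption.

Endotoxin is one possible contaminant, and about 16 µg of a commercial preparation per dose could carry enough to be sensed. However, endotoxin alone mainly recruits neutrophils, and much of its activity should survive your heating step. To explain your result, it would have to cause plentiful eosinophilia before heating and almost none afterwards, which is unlikely. It could still modify the size of the response or add neutrophils, but it is a poor candidate for the main cause.

The preparation is also a fungal enzyme mixture, and heating denatures its other proteins along with the proteases. Your control therefore strictly identifies a heat-sensitive component. Proteolysis is much the likeliest explanation, because it injures epithelium and promotes the release of alarmins such as IL-33, whereas an inert foreign protein would rarely cause marked eosinophilia in naive mice this quickly. An inhibitor-treated preparation would tighten that attribution, although the mixture may need inhibitors of more than one protease class.

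You could conclude that the preparation causes acute eosinophilic airway inflammation without prior sensitisation, through a heat-sensitive activity that is very probably proteolysis. Lavage comes only about 72 hours after the first exposure, too early for a substantial new T cell or IgE response, so the inflammation is most likely innate. That gives you a sound model of innate type 2 airway inflammation, while claims about airway hyperresponsiveness or chronic allergic asthma would need their own measurements.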